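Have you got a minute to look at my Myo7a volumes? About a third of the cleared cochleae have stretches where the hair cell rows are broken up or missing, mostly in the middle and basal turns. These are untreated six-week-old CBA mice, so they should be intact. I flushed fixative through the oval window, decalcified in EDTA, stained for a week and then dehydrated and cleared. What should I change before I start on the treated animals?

Change the flush first, because pressure through the oval window can tear the organ of Corti, especially nearer the base. Remove the stapes, open the round window and make a small apical vent, then trickle fixative in without sealing the needle against the bone. Alternatively, just immerse the opened cochlea in 4% paraformaldehyde overnight at 4 °C.

If you use a rocker or shaker, stop that too, since agitation can also rupture the organ of Corti. Keep incubations still, with occasional gentle inversion during dehydration.

Check the gaps using autofluorescence or a nuclear stain. Torn or displaced epithelium points to the flush or agitation. Intact cells lacking Myo7a mean poor antibody access, so open the capsule further and permeabilise longer. Buckling or cracking suggests shrinkage, so finish decalcification fully and dehydrate in smaller steps.

Before starting the treated animals, compare your current flush with immersion in paired ears from three or four mice, all incubated without rocking. If gaps persist, check uncleared whole mounts.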